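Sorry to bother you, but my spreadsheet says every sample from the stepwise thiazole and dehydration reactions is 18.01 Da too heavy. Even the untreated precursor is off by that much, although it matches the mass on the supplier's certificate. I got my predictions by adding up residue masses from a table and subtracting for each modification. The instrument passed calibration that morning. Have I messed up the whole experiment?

No, your experiment is almost certainly fine. Your predictions are missing one water molecule. Residue masses leave out the water lost when peptide bonds form, so you need to add one back for the two ends of the chain. That explains why even the untreated precursor is off despite matching its certificate.

Add 18.0106 Da once to each predicted neutral mass (18.015 if you use average masses), before calculating any charge states. Correct the precursor first and check it against the certificate, then copy the formula down.

The shifts between steps stay the same, with 20.026 Da lost per thiazole and 18.011 Da per dehydration. Once the corrected values match, there is nothing to rerun.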